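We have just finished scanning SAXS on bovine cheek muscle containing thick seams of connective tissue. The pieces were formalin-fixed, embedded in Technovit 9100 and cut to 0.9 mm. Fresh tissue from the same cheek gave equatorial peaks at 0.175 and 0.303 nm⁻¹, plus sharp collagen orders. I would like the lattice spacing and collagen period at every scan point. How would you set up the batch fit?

Move your muscle starts to 0.25 and 0.43 nm⁻¹, your fresh values divided by 0.7. The lattice can survive this resin about 30% smaller, so fresh-tissue windows would miss it. That factor is only loosely established, so refine the starts on summed equatorial profiles before fitting two broad Gaussians plus background. Report d = 2π/q as a processed spacing.

Collagen, despite its toughness, may have lost every reflection. Enable its fit only if summed meridional profiles show orders of a 64–67 nm repeat. Otherwise, measure the period in tissue treated with formalin alone.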